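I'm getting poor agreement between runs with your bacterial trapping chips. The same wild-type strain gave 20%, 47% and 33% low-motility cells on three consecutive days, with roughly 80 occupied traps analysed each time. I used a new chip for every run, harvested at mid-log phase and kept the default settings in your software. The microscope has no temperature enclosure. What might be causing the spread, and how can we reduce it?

Temperature is my first suspect, followed by culture handling. With 80 cells, sampling alone gives about ±10 percentage points (95% interval), so it contributes but is unlikely to explain 20% versus 47%.

1. Temperature changes swimming speed, moving cells across a fixed threshold. Measure it beside the chip, use a stage heater or simple enclosure, and equilibrate for 10 to 15 minutes.
2. Motility changes even within log phase. Standardise the inoculum, harvest OD and delay before imaging. Avoid vortexing and hard pipetting, which shear flagella.
3. Chips can differ in stickiness or residual flow. Use the same coating each time, such as 0.1% to 1% BSA for 20 minutes, and let flow settle.
4. Focus and illumination can shift scores despite identical software settings. Fix exposure, frame rate and recording length, and watch some low-scoring cells for a few minutes to confirm the calls. Good swimmers can have long slow spells in tight traps, inflating the percentage even when runs agree, so count any that speed up separately.

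To separate these, run one culture on three chips in quick succession at a steady temperature, checking a plain wet mount alongside each. Disagreement between chips points to loading, surfaces or imaging, while agreement points to daily temperature or culture differences. A decline in both chips and wet mounts suggests the suspension is ageing.

Aim for 300 occupied traps per run, giving about ±5 points. If variation persists, compare each test strain with a same-day wild type across at least three days.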